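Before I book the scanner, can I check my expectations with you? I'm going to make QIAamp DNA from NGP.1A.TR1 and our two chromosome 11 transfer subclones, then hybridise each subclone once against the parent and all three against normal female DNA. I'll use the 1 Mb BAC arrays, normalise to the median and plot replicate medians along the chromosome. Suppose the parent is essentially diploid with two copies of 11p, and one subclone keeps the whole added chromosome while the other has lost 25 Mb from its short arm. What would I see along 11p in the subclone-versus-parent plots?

I'll follow the copies from the cells to the ratio. The parent contributes two copies of 11p, and the intact transfer adds a third. I take the 25 Mb loss to be from the added chromosome, so that subclone has two copies within the deletion and three elsewhere. Extraction and labelling should carry native and transferred DNA through alike. Median normalisation hardly moves the baseline, because chromosome 11 is under 5% of the genome.

Could some of the extra copy go missing before extraction? Transferred chromosomes can be lost in culture, and retention in only half the cells would reduce the log2 ratio to about 0.32. With the retention you describe, and cells kept under selection, I'd expect little dilution. Residual repeat hybridisation may also compress the ratios somewhat, without moving the boundaries.

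Could a poor probe imitate the deletion? It might at one clone, but 25 Mb spans roughly 25 neighbouring BACs, which are very unlikely to shift together by accident. The hybridisations against female DNA provide a further check.

So I'd expect the intact subclone to sit at 3:2 along all of 11p, a log2 ratio of about +0.58 in theory and probably a little less in practice. The other should show the same gain where the added arm survives, stepping down to 1:1, or log2 zero, across the missing 25 Mb. The deletion will appear as a return to baseline, with its boundaries located to about 1 to 2 Mb.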